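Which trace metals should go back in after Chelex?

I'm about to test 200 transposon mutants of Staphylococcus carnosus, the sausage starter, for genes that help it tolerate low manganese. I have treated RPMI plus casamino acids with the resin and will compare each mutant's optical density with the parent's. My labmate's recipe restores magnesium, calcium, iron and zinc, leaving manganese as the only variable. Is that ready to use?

Leave out iron and zinc as well as manganese, in both the preculture and the screen. A mere 1 µM iron can rescue a manganese-sensitive mutant, so that recipe could erase hits. How widely this happens is unknown, so run your base alone, with each metal separately at 1 µM, and with all three. Keep mutants whose growth relative to the parent recovers with manganese, including those iron also rescues. Then establish specificity independently: calprotectin should produce the defect, while a variant that cannot bind manganese should not.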